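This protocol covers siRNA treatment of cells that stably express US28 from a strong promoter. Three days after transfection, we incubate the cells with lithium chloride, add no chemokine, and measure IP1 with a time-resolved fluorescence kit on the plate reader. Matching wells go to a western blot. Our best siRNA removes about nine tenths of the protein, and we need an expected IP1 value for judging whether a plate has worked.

Inositol phosphate output from abundant US28 changes much less than receptor abundance does, as if there were a large receptor reserve without ligand. Expect about half the IP1 to remain. Demanding a fall to one tenth would reject good plates.

1. Prepare a wide siRNA dilution series. The estimate of one half has a narrow basis in radiolabel assays and needs checking with this kit.
2. Quantify the remaining protein fraction, R, against diluted control lysate at several exposures, because faint bands are easily misjudged.
3. Convert fluorescence ratios to IP1 with the standard curve and correct for cell number, because the kit's response is itself nonlinear.
4. Take background from receptor-negative cells, since even undetectable US28 can signal strongly.
5. Calculate S = (knockdown − background)/(nontargeting control − background) to isolate the receptor's contribution.
6. Fit S = R(1 + K)/(R + K), starting with K, the expression giving half the plateau, at 0.1. Set the acceptance range from your fitted curve so that it reflects your cells.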